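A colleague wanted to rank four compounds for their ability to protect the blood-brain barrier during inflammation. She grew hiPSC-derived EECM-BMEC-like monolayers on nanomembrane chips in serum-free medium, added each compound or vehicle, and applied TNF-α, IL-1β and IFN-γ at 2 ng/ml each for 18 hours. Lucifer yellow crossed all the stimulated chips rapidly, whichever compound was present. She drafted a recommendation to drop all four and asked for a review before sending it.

The recommendation should wait, because there may have been little endothelium left to protect. Her dose is ordinary for other endothelial cultures, but it is eighty times the roughly 25 pg/ml that disrupts most barriers in this system. Even 50 to 100 pg/ml can remove cells, and dye passing through bare membrane says nothing about whether a compound strengthens junctions. She should repeat the work in this order.

1. Run the mixture without compounds at 0, 1, 10, 25, 50 and 100 pg/ml per cytokine. Keep the same medium and 18-hour exposure, and always dose apically. Lowering the dose is the correction that matters most.
2. Examine each entire membrane live under phase contrast, recording gaps as smaller or larger than one cell. Holes first noticed after staining are easily blamed on handling.
3. Collect lucifer yellow for one hour and calculate Ps = Ct·V/(Ci·t·A). Here Ct and V are the collected concentration and volume, Ci is the input concentration, t is time and A is membrane area. Obtain the endothelial value from 1/Pe = 1/Ps − 1/Pm, measuring Pm on coated chips without cells.
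4. In units of 10⁻³ cm/min, call Pe up to 0.6 tight, 0.6 to 1.5 leaky and anything higher disrupted. Check that unstimulated chips sit near 0.4. List chips too damaged to measure, since leaving them out hides injury.
5. Stain for ICAM-1, normalize to that day's controls, and count nuclei.
6. Retest the compounds at a dose that opens the barrier while keeping the cells. About 25 pg/ml is a sensible start, since 10 pg/ml tends to activate with only mild leak.

These doses rest on one stem cell line and platform, and the cell loss is only qualitatively described, so her own pilot should settle the choice. Until then, all four compounds remain candidates.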